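An immune receptor that responds no better when its target protein is supplied looks like a dud. That verdict can be wrong. The dendritic cells used to display the protein may already be triggering the receptor, probably with scraps of the copy they make themselves. Any test of "with" against "without" can fail when the sample stocks the ingredient.

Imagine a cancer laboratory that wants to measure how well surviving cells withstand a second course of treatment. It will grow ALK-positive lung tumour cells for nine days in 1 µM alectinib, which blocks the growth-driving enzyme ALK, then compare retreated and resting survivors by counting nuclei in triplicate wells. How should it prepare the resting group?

Here the "without" group must be made from cells that have lived with the treatment. If they preserve its effect, as the dendritic cells seem to provide their own protein, the gap between groups narrows. The second course looks weak, and the survivors look tougher than they are.

A rinse and a night in fresh medium do not ensure a rest. ALK is still suppressed a day later, conceivably by drug lodged in the cells. Limited evidence puts recovery somewhere within 15 days, but simply waiting that long is risky, because the survivors also lose their tolerance.

The laboratory should let the enzyme set the date. That means measuring phosphorylated ALK, the active form, relative to total ALK at 0, 1, 3, 7 and 15 days, with never-treated and still-treated cells for comparison. It should retreat at the first recovery, include freshly washed survivors, and record starting counts. The control earns the label "resting" only if ALK is active at both dosing and the final count.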